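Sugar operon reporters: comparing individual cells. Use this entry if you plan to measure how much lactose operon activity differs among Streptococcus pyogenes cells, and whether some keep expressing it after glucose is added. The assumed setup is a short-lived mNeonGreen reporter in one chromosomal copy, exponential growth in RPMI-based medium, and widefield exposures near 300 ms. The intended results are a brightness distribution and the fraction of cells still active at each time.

Problem to watch for: Induced cells may look much like cells with no reporter.

What to inspect first: Look at the end of the ssrA tag. In one S. pyogenes strain at least, the standard ASV ending makes single-copy mNeonGreen almost undetectable under these conditions, even with strong expression. A distribution that close to background largely reflects noise and autofluorescence, and active cells can be scored as off. Rapid degradation probably contributes, although the construct might also make less fluorescent protein.

What to change: Use the S. pyogenes tag ending in LDD, which keeps growing cells of that strain nearly as bright as untagged ones. It decays more slowly than ASV, but it does decay. Expect cultures to lose about half their signal over three hours without translation, compared with about a sixth when there is no tag. Use untagged mNeonGreen wherever you need a stable baseline.

How to verify it: Whether each cell fades at the culture's rate has not been established, and that matters when variation is your result.

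1. Prepare spectinomycin-sensitive LDD, untagged and promoterless strains, matching the operon promoter and integration site to your experiment.
2. Grow them in your inducing medium to OD620 0.2.
3. Measure brightness, outlining cells in phase contrast so that faint ones are included.
4. Add 100 µg/mL spectinomycin to half of each culture and water to the remainder.
5. After three hours, measure fresh samples at unchanged settings.
6. Accept the reporter if blocked LDD cells have roughly halved and remain brighter than promoterless cells, while blocked untagged cells have changed little.

What to do next: If faintness alone causes a failure, raise exposure or expression and run the test again. For other failures, switch to measuring mRNA. After a pass, confirm fading with one real glucose addition, including the untagged strain to show dimming from division. Then collect your distributions with LDD, spacing the comparisons hours apart.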